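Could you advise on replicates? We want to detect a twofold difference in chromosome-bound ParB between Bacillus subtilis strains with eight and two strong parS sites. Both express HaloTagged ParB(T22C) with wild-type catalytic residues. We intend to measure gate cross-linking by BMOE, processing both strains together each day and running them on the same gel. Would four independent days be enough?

Most people would worry about day-to-day variation confounding the comparison, but your paired design takes care of that.

Before counting days, notice that you are inferring a lasting association from a shape that may be fleeting. Whenever a signal is undone soon after it is made, its level says little about how much has happened. In yeast, an acetyl mark on new histones can fail to rise at a repaired DNA break while histones are being deposited, probably because enzymes erase it so fast.

Gate closure is your version of that mark, and reopening erases it. You would be estimating variance from two background signals, and could end by reporting that site number doesn't matter.

More days won't help. With normal hydrolysis, T22C gives barely any dimer in cells even with a full set of sites. Much of the localized ParB is apparently open, hydrolysis presumably being faster than closure. The hydrolysis mutant E78Q is no way out, because its strong dimer falls only mildly when the strong sites are removed.

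Spend your first cultures on a ChIP-qPCR pilot, using anti-ParB serum and preferably untagged, hydrolysis-proficient protein. Include a strain lacking parS as the baseline, and measure recovery relative to input at the sites, their flanks and a distant locus. Keep the daily pairing, and calculate your replicate number from the variation in those paired measurements.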